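Dear student,

Anyone who runs protein gels would assume that boiling in detergent ends a reaction. But SpyCatcher and SpyTag, two partners that link permanently, seem able to resume linking in the stored sample, possibly because one refolds. A late gel can then credit the experiment with bonds made afterward.

People place similar trust in a purified protein complex. Remove one binding element, however, and it may come apart after capture, its freed subunits pairing with each other. Those pairs possibly restore activity and hide the element's importance. In each case, a step that feels final leaves the molecules free to carry on. Now to your project.

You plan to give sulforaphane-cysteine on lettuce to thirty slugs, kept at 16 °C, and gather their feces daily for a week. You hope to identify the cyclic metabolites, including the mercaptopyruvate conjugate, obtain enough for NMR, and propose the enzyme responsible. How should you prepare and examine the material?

Collection will feel final too, but isolation takes time, during which a fragile metabolite can be replaced by its product. In beetle feces, a 4-amino analogue becomes the mercaptopyruvate conjugate during purification, losing the cysteine nitrogen. The analogue corresponds to the unlinked partners or intact complex, and the conjugate to the misleading newcomers. I can only suspect this in slugs, but it could hide an oxidative route from you.

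Isolating that conjugate will not demonstrate transamination. Before any cleanup, run negative-mode LC-MS on fresh extract and look for m/z 295.025 as well as 296.009. If the lighter compound is present, freeze-dry the feces, extract with pure water, wash with dichloromethane, go straight to preparative HPLC and freeze-dry again. Even with beetle material this only reduces conversion, so recheck after each step. Finally, feed the [¹³C₃,¹⁵N]cysteine conjugate. If the lighter compound gains four daltons, it has kept the nitrogen, and you should investigate enzymes that oxidize amino groups first.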